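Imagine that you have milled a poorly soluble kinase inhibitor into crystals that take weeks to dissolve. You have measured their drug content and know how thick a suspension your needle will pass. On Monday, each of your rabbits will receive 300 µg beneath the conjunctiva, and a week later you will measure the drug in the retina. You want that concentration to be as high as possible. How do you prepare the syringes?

Most people add plenty of saline, hoping to cover more sclera. Yet the same dose in a tiny, concentrated injection can give severalfold higher retinal levels. Spreading may also hand more drug to the conjunctiva's blood vessels and lymphatics. So divide the dose by the drug fraction and by the highest injectable solids concentration. With 50% drug and 100 mg/mL, your 300 µg fits in 6 µL. Confirm what leaves the needle, and inject posteriorly. Support for this is still limited, so check it against a group given identical solids in more saline.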